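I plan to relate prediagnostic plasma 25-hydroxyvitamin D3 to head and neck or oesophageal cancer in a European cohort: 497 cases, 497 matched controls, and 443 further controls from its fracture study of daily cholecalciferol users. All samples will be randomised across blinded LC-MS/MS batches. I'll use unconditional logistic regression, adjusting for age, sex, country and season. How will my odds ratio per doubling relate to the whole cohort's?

Let's imagine we finish with a convincing protective odds ratio, clean assay controls and no batch effect, and it is wrong. Where could that have happened? Randomising and blinding ensure that we measure each tube fairly, but they cannot tell us whether the right people supplied the tubes. Our controls must represent vitamin D levels in the population that produced the cases.

Now we look at the extra 443. They were chosen from daily users of cholecalciferol, the direct precursor of our analyte. They make up 47% of our 940 controls, while the cases had no such entry requirement. We have selected controls on the exposure.

How much does that matter? As a rough estimate, supplementation might lift levels from 50 to 70 nmol/L, about half a doubling. That raises the pooled control mean by nearly a quarter of a doubling. With a standard deviation of around 0.6 doublings, the shift in the log odds ratio is approximately the mean shift divided by the variance, or about minus 0.6. A true odds ratio of 1 could therefore appear as 0.5 to 0.6. Smaller doses would soften this, but hardly remove it.

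Could adjustment rescue us? Age, sex, country and season absorb only the part of supplement use that tracks them. Within each stratum, the users still have higher levels. Breaking the matching is a much smaller concern, provided we include all the matching factors.

So we should expect our odds ratio per doubling to be substantially lower than the whole cohort's, exaggerating protection, inventing it or hiding harm. We should base the main analysis on the 497 matched pairs, using conditional logistic regression and adjusting for smoking and alcohol. If we need more controls, we should sample them from the cohort's risk sets without regard to supplement use.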